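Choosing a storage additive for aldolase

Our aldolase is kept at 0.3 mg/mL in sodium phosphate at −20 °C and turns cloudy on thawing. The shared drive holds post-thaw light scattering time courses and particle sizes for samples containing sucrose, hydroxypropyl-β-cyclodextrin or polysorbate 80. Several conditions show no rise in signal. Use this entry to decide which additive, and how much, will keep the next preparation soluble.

1. Measure what sediments. Ultracentrifuge thawed samples and calculate 1 − A/A₀ from the protein absorbances of supernatant (A) and never-frozen stock (A₀). A benchtop spin may underestimate loss. An unchanging scattering signal cannot substitute, because stalled aggregates also produce one.
2. Extend the doses and choose one with zero loss. Take sucrose and cyclodextrin from well below 1 mM to tens or hundreds of millimolar, but test polysorbate around 0.2–0.8 mM. Low doses help only some proteins, for reasons not established.
3. Use the time courses only to describe growth. Fit v/v₀ = 1/[1 + (L/L₅₀)^h], with initial rate v, additive-free rate v₀, dose L and steepness h. The half-effect dose L₅₀ is not a protective dose and can misrank additives.
4. Look at the earliest radii. A steady population near a micron means aggregation has already happened. Avoid number-weighted plots, which hide it.
5. Examine the supernatant by sedimentation velocity, calorimetry or circular dichroism, since soluble aldolase may be misassembled or unfolded. Assay activity separately, as none of these steps establishes it.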